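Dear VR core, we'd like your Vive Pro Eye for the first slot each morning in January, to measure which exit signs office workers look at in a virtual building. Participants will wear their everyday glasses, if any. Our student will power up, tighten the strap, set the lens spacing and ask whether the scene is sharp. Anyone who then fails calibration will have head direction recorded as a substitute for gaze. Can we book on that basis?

Thanks for the details. Your routine moves to a workaround without anyone having looked inside the headset. When a device is worn over something else, its seals can buckle across working parts that the wearer knows nothing about, and a momentary fitting error gets accepted as a permanent limitation.

With our unit, glasses tend to fold the bottom rubber flaps onto the lenses and over the tracker's illuminators, and the scene may look sharp regardless. First sessions in winter also favour fog. You would probably put glasses wearers on the fallback unnecessarily, and miss their sideways glances at signs.

Please book some extra time to warm the headset. There is no established duration, so check that both it and the glasses stay free of fog when worn. Your student should fold the flaps down while easing it on, then verify that the frames haven't lifted them. Any failure calls for removal, a check of flaps and fog, and another fitting before the fallback is considered. Most glasses wearers should then calibrate. Their data will still be less accurate and precise, so bring a few to your pilot and set the sign regions wide enough for them.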